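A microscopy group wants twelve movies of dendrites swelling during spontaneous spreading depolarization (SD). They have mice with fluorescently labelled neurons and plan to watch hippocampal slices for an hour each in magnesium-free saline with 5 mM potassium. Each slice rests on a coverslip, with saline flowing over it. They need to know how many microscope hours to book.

Each slice produces SD with probability p, so N slices yield Np movies on average, and twelve require N = 12/p.

The saline alone does not fix p, which depends largely on species and chamber. For mouse slices perfused only from above, p ≈ 0.2, giving sixty recording hours. With flow underneath too, p ≈ 0.8, giving fifteen. For submerged rat slices, even young ones, p is near zero and seizure-like events predominate.

Therefore, keep the mice and install two-sided flow. These probabilities are thinly established, so check them in a pilot before booking.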